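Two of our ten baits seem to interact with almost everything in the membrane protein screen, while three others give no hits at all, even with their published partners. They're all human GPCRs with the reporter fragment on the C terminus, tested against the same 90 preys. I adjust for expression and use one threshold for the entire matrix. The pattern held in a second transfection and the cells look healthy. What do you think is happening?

Most likely your baits have very different backgrounds, so one threshold passes everything for some and nothing for others. Expression correction alone may not fix this, because total protein doesn't tell you how much is in the right membrane.

1. Check the baselines first. Plot all 90 log scores for each bait and rescore against its own median and median absolute deviation, starting at a robust z-score of 3. If published partners rise to the top, scoring was the main problem. If the promiscuous baits are your weakest expressers and the silent ones your strongest, suspect the adjustment: dividing by expression overcorrects when background rises less than proportionally. To check, fit log raw signal against log(bait × prey expression) for dozens of presumed negatives. If the slope is well below one, score by height above that line.

2. The promiscuous pair may be crowding the membrane or accumulating in the ER, causing chance complementation. Try three and ten times less bait DNA, topped up with empty vector, against a known partner and an unrelated membrane protein. Separation should improve.

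3. The silent three may be poorly trafficked. Compare staining of intact and permeabilized cells using an extracellular epitope. If they're trapped inside, try a cleavable signal peptide.

4. If they reach the surface, the fragments may not meet, or binding may need activation. Confirm that the partners' tags face the cytosol, lengthen the linker and try agonist, especially for arrestins. C-terminal fusions also block PDZ-binding motifs.

For receptors that still miss their known partners, use co-immunoprecipitation with an N-terminal tag, and record their current rows as uninformative.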